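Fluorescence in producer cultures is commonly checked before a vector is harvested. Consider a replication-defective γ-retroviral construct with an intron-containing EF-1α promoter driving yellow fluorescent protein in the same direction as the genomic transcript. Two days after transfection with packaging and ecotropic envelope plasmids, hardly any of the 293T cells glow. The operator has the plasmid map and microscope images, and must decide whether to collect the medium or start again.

Most people would first troubleshoot the transfection, and here they would be right.

Dark producers are normal in a different design, where an inverted cassette carries an intron with an antisense polyadenylation signal. That insert stops the reporter transcript early to prevent double-stranded RNA. It also removes the reason for adding Nodamura virus B2, which can then reduce titer.

In the present vector, both promoters point the same way. There are no opposing transcripts from the cassette, and the ordinary EF-1α intron does not stop expression. Successfully transfected cells should therefore be bright.

Check the concentration and integrity of the DNA, use healthy, subconfluent cells, and prepare fresh transfection complexes. Repeat alongside a trusted fluorescent plasmid. If both cultures stay dark, suspect the cells or reagent. If only the vector culture is dark, verify its plasmid preparations.

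Once producers fluoresce well, harvest normally and assay dilutions on mouse cells. From wells with fewer than 20% positives, multiply the positive fraction by cells seeded and divide by the milliliters applied to obtain transducing units per mL.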